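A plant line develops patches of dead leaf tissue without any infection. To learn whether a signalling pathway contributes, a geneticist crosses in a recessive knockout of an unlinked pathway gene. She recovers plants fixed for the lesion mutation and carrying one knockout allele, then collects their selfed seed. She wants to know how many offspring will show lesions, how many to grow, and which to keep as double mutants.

Half of this family will be heterozygous, and nobody has established what those plants look like. The knockout was called recessive for another trait in another background. If cell death requires a signal to pass a threshold, even a modest reduction could prevent it.

Selfing produces plants with zero, one and two knockout alleles in proportions 1/4, 1/2 and 1/4. Call their lesion frequencies a, b and c. Adding their contributions gives the lesioned fraction:

p = a/4 + b/2 + c/4.

With a = 1 and c = 0, everything depends on b. Recessive suppression means b = 1 and p = 0.75, whereas dominant suppression means b = 0 and p = 0.25. The normally recessive sid2 mutation behaves the second way in Arabidopsis atips1. That evidence covers one allele combination, and the threshold explanation is unproven, so each new cross needs its own check.

1. Estimate b by putting genotyped heterozygotes, homozygous for the lesion mutation, under inducing conditions.

2. Score their progeny beside the single lesion mutant, matching light, day length and induction age. Test against both 3:1 and 1:3, and genotype both classes. If controls reliably form lesions, escapes are an unlikely explanation for a large clean class.

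3. Calculate p, using 0.25 for planning while b is unknown.

4. Size the family. The lesioned count among N plants is binomial, with mean Np and standard deviation √(Np(1−p)). Obtaining k with about 97.5% confidence therefore requires Np − 2√(Np(1−p)) ≥ k. For k = 15 and p = 0.25, grow 94 plants, dividing by the germination rate to get the seed number.

5. Genotype every proposed double mutant. Under dominant suppression, the chance that a clean plant is homozygous is (1/4)/(3/4), or one third. The others will produce some lesioned offspring.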